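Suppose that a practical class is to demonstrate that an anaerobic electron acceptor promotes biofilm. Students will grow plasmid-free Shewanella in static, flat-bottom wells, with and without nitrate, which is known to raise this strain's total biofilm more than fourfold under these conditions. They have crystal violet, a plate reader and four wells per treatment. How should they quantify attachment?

A well contains both a surface ring and a bottom film, and combining components can disguise a change in one. Averaging questionnaire answers does this in a rubber-hand illusion, where persistent feelings of touch obscure a drop in feelings of ownership.

Such concealment requires the change to be small beside the unchanging contribution. It can happen with DMSO, whose roughly twofold effect, arising on the bottom, may vanish behind a ring enlarged by an empty plasmid. Here, however, the fourfold rise already describes the total, ring included, and the class needs only to detect it.

Ordinary whole-well extraction is therefore appropriate. Rinse, stain and dry the wells, then dissolve all the dye in 250 µL of 30% acetic acid for 15 minutes. Read 100 µL at 590 nm, subtract identically processed blanks, and compare the treatment means.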